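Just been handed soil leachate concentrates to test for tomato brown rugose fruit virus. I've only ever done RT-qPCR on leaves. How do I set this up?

Keep your leaf RT-qPCR if it is a validated probe assay, such as CaTa28 with CSP1325 or the Menzel and Winter assay in EPPO PM 7/146. The main changes are the extraction and controls, because leachate usually holds far less virus and carries humic acids that inhibit the reaction. First ask for the starting and final volumes and the concentration method, then aliquot the samples and store them at −80 °C.

Try three or four samples first, including the darkest. Extract 200 µL with a kit that removes inhibitors, such as RNeasy PowerMicrobiome, and elute in 50 to 100 µL. Keep the solids in, since virus sticks to them. For clear concentrates, a QIAamp Viral RNA kit is often enough. Spike each sample before lysis with enough MS2 phage to give a Ct around 25 to 28, and extract spiked clean water and a blank alongside. Your plant internal control won't be dependable here.

Run 2 to 5 µL of RNA in duplicate 20 µL reactions, neat and at 1:10, with an inhibitor-tolerant one-step mix. Include no-template controls, a weak positive and, for quantification, an RNA standard curve. Dilution should add about 3.3 cycles. If it adds much less, use the diluted result or clean the extract on a Zymo OneStep inhibitor removal column. If MS2 is more than about two cycles later than in spiked water but dilutes normally, suspect extraction loss and retry with less sample.

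If inhibition persists and you can't afford to dilute, try T4 gene 32 protein at 25 ng/µL with non-acetylated BSA at 400 ng/µL (final concentrations), in standards too. It probably helps reverse transcription, where BSA alone may do little. The benefit varies between labs, so compare your darkest extract and water, both spiked with target RNA, with and without the proteins.

Your biggest false positive risk is your leaf work, as this virus is abundant and very persistent. Use a separate bench and pipettes, and clean with fresh 10% household bleach, because ethanol is unreliable.

Confirm positives with a second target, and re-extract any near Ct 35 or later. Report copies per litre of original leachate, with a detection limit for negatives. RNA alone doesn't show infectivity, which needs a bioassay, and check your plant health notification rules before releasing positives.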